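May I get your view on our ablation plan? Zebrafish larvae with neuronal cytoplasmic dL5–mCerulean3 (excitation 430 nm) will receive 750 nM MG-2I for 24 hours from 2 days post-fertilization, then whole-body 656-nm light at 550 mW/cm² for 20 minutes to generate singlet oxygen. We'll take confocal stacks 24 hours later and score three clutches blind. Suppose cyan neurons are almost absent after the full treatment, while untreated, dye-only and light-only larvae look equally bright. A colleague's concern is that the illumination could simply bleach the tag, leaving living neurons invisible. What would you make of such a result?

Let's start with what the light-only larvae share with the treated ones. Both receive 660 J/cm² at 656 nm, where mCerulean3 has essentially no absorption. Direct bleaching should be negligible, and their normal brightness confirms it. They also show that heating by the lamp alone doesn't remove the signal, while the dye-only group excludes quenching by bound MG-2I.

One thing doesn't cancel, though. Only the full treatment generates singlet oxygen, and it does so a few nanometres from the fluorescent protein. That could damage the tag in a way none of our controls reproduces, which is the strongest version of your colleague's concern.

So we ask how much damage it would take. Nearly all the tag would have to be destroyed, despite its chromophore being sheltered in a protein barrel, while the surrounding cytoplasm escaped lethal injury. The surviving neurons would then have to stay dark for 24 hours. Yet the transgene is still there, and with an active neuronal driver, fresh protein is made and matures within hours. Recovery needn't be complete: even a modest fraction of normal brightness would show up by confocal as dim neurons in their usual pattern. Almost no visible neurons a day later fits bleaching poorly, and fits death after a large oxidative dose well.

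We should therefore read the result as dye- and light-dependent ablation of the labelled neurons, with bleaching an unlikely explanation, and the plan can go ahead. If your colleague wants evidence independent of the tag, TUNEL or acridine orange staining in a few siblings some hours after illumination would supply it, and we would expect it to show dying cells where the cyan neurons had been.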